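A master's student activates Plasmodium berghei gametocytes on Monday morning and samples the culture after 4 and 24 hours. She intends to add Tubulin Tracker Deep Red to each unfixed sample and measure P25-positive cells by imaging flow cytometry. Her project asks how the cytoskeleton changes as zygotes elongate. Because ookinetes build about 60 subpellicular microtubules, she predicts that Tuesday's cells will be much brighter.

1. Is her prediction likely to hold?

Probably the reverse will happen. Zygotes label, whereas intact ookinetes appear to exclude the dye.

2. What should she change?

She should expose Tuesday's cells to 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, then stain. Only some will label, so she should report that fraction and compare patterns, since brightness also reflects access.

3. How can she check the fix?

Evidence is limited and laboratories disagree, so she should stain an untreated aliquot too, looking for peripheral signal that appears only after treatment.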